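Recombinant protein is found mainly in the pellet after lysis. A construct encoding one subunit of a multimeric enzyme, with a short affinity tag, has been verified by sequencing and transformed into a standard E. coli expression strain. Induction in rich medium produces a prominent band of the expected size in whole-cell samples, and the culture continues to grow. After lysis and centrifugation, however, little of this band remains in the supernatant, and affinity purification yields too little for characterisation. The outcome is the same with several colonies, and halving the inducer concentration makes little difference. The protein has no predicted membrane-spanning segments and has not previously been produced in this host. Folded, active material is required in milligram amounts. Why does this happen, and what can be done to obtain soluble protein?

The protein is most likely forming inclusion bodies, either because it is made faster than it can fold or because it lacks its partner subunits. If the enzyme contains different subunits, the missing partner is the leading suspect, since an exposed interface is sticky and the lone subunit may be inactive anyway. Halving the inducer says little, as both concentrations may be saturating.

First exclude incomplete lysis, because unbroken cells also pellet. If most host proteins are in the supernatant and the target dominates the pellet, lysis worked. Otherwise, repeat with lysozyme, nuclease and thorough sonication. A reasonable buffer is 50 mM Tris at pH 8, 300 mM NaCl and 10% glycerol, with 1 mM TCEP for a cytoplasmic protein.

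For a heteromeric enzyme, co-express the partners from one operon or compatible plasmids, tagging only one subunit. In either case, grow to an OD600 of about 0.6, cool to 16 to 18 °C, and induce overnight with 0.1 mM IPTG, assuming a lac-controlled system. Supply any known metal or cofactor. In parallel, try an N-terminal MBP or SUMO fusion, and compare equivalent total, soluble and pellet samples from 5 to 10 mL cultures. Rescue by cooling points to folding rate, while rescue only by the partner points to assembly. Judge by small nickel or other affinity purifications too, since a faint soluble band can still give milligrams from a few litres.

If these fail, let the protein's origin guide the next step. A normally secreted protein with disulfides suits SHuffle cells or periplasmic export, while a cytoplasmic one may respond to GroEL/GroES co-expression or replacement with a homologue. For a eukaryotic complex, move to insect cells fairly early. Refolding from 6 M guanidine by rapid dilution is another fallback, best for small, simple subunits.

Before scaling up, check size by gel filtration and measure activity after tag removal, because MBP can keep misfolded protein in solution.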